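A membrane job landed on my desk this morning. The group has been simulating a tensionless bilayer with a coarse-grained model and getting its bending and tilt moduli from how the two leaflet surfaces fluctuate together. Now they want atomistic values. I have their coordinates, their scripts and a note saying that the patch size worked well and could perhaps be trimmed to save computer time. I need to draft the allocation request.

What made that size work? It must have fitted enough waves below qd, the wavevector where the leaflets decouple. But qd belongs to the model. Moving DPPC from MARTINI to CHARMM36 lowers it from about 1.1 to 0.82 nm⁻¹, which nearly doubles the lipids required. I should expect to grow this patch, since no amount of sampling creates missing wavevectors.

I will estimate the atomistic qd, get L = √(Na/2) from the lipid count and area, and enumerate q = (2π/L)√(i² + j²) over integers. I want four or more different nonzero magnitudes under 0.9qd. For CHARMM36 DPPC near 5% precision, I would request 1,800 lipids and at least a microsecond, given how slowly long undulations relax.

Afterward, I will take the cross-spectrum C = Re⟨h₊h₋*⟩ of the phosphorus surfaces and fit L²q⁴C/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], with both moduli and qd unknown.

There is little evidence for that size beyond DPPC. I had better reserve time for a rebuild in case my fitted qd leaves too few points.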